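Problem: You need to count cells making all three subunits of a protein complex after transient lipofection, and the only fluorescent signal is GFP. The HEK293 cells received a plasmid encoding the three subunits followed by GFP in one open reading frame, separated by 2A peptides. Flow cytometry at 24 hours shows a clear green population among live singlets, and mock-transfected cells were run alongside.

Most people would first gate on GFP against the mock sample, and that is correct here. A single marker misleads when the genes sit on separate plasmids. Even after premixing, only about half of expressing cells may detectably express all of three plasmids, so each then needs its own reporter and gate. Your subunits share one reading frame with GFP, which is translated last, so a green cell has also translated the subunits. Set the threshold from the mock cells and report the GFP-positive percentage of live singlets.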